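Dear student,

Whatever draws on a fixed supply leaves less for everything else.

A bacterium can make a distant fungus produce pigment on agar. When the fungus grows densely, the colour barely shows, possibly because too many cells divide the bacterium's chemical signal among them.

Likewise, the DNA-detecting enzyme Cas12a finds its target more slowly amid unrelated DNA, probably because it lingers on partial matches. In both cases, a working system looks feeble, perhaps because something essential is spent elsewhere.

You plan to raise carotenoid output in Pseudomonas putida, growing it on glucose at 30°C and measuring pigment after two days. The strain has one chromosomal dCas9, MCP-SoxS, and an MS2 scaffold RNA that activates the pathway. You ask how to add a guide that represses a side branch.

Your addition brings a second user to an unchanged supply, and the weaker user usually suffers. Here dCas9 is the scarce signal or enzyme, and the new guide could divert it, making a useful knockdown seem harmful.

In E. coli, plain sgRNA can largely suppress activation even without a target, probably by capturing dCas9 better. Results vary between labs, and in Pseudomonas this is only a suspicion. You can't remove this competitor, so match it. Give both guides the same MS2 scaffold, aiming the repressor downstream of its promoter, where in E. coli it represses despite recruiting SoxS. Confirm the knockdown, and check that a targetless version leaves activation unchanged.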